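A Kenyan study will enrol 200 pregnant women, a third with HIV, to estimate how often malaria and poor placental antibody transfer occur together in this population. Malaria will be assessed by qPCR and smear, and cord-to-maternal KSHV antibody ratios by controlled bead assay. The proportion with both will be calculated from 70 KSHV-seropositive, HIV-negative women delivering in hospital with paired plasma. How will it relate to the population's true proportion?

A maternal IgG molecule reaching the placenta must be taken into the trophoblast, bind the Fc receptor FcRn and be carried to fetal blood. In a mother with HIV, it often meets more competing IgG and is less likely to cross. A malaria parasite in that same mother faces weaker immunity and is more likely to persist, inflaming the placenta. HIV therefore favours both conditions being counted.

After delivery, the antibody is stable through ordinary waiting, separation and freezing, and losses common to both plasmas largely cancel in the ratio. The larger difficulty is that antibodies from mothers with HIV never enter the calculation.

Those mothers make up a third of the population. As a rough illustration, if both conditions occur in 10% of HIV-negative women and 25% of women with HIV, the true proportion is 15%, while the subset estimates 10%. Requiring hospital delivery may also exclude women with greater malaria exposure, though that effect is less certain.

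The calculated proportion will probably underestimate the population's true proportion. It describes only KSHV-seropositive, HIV-negative women delivering in hospital. A broader estimate requires paired samples from women with HIV, weighted to their population share, and would still apply only to KSHV-seropositive mothers.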